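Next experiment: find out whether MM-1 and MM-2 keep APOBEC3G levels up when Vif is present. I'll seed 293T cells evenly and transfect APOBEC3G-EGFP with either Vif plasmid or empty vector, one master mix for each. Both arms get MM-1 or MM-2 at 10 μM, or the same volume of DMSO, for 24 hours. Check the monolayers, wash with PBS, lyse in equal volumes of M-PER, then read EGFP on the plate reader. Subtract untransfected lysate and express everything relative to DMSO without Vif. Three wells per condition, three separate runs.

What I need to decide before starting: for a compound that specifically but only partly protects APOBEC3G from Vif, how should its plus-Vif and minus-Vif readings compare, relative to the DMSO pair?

The plus-Vif reading should rise above DMSO plus Vif but stay below the compound's minus-Vif reading, which should remain near 100%. For illustration, DMSO might give 20% with Vif and 100% without, and the compound 55% and 100%.

Vif drives APOBEC3G degradation, so partial protection recovers only some of the loss, and without Vif there is nothing to rescue. A general expression change would scale both arms, leaving their ratio unchanged.

Could compound fluorescence mimic rescue? Washing removes most free compound, and any retained signal would also lift the minus-Vif wells, so the design already covers it. Go ahead, comparing plus/minus-Vif ratios against DMSO within each run.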